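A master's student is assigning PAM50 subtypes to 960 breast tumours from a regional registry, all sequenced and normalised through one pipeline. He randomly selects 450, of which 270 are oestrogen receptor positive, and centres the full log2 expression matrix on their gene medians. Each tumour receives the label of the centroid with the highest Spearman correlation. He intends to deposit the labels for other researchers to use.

**Would another selection give identical labels?**

No. Roughly 5% would change, because small shifts in the medians flip tumours that resemble two centroids almost equally.

**How should he finish the analysis?**

Using all 960 provisional labels, he should calculate each gene's mean original log2 expression per subtype. He should average those means equally, omitting Normal-like if scarce, subtract that average from the original values, and reclassify.

**How can he tell whether this helped?**

He should repeat everything from ten selections. Pairwise disagreement should approach 1%, which demonstrates reproducibility without proving correctness.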